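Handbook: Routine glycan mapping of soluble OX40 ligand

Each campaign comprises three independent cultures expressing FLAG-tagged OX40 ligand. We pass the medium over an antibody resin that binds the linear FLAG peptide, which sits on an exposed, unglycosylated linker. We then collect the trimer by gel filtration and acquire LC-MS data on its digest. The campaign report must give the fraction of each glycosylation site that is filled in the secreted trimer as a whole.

1. Confirm what the resin recognizes. Capture that depends on a protein's conformation or glycans can select a subpopulation and overstate occupancy by some 20 percentage points or more, including at distant sites. Our antibody binds an exposed peptide tag independently of either property. This is already tag capture followed by size exclusion, so use the existing preparations without adding a second route.
2. Inspect the pooled peak on a native gel as usual. FLAG resin also binds monomers and dimers, and gel filtration should have removed them. A trimer band establishes size but leaves folding untested.
3. Integrate the glycosylated signal G and unglycosylated signal U for each site, then calculate G / (G + U). Keep processing settings constant so that cultures are comparable.
4. Tabulate each site's mean and range across the three cultures, because a protein-wide average could obscure a poorly filled site.
5. Present these as the estimates for secreted trimer, noting FLAG capture and gel filtration in the legend so that readers know what was sampled.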